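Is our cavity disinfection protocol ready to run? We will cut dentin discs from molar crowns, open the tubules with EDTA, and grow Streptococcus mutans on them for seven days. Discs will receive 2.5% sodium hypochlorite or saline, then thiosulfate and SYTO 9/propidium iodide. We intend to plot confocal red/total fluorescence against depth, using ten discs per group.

Your calculation treats the porous material around the cells as though it contributed nothing. Yet materials with extensive internal surfaces often detain dissolved compounds. Soil scientists meet this when a drained sand bed, installed only as a support, holds the pollutant PFOS at its air-water interfaces. They sample the liquid and get a low answer.

You will image the solid, so retained red dye would give a high one, and the disinfectant would seem to kill more than it does. In root dentin, hypochlorite can produce red staining without bacteria, especially with EDTA, probably because degraded matrix retains dye. It weakens with depth like real killing. The evidence is limited and concerns roots, so for crowns it is a suspicion to test. Thiosulfate cannot repair such damage, and saline discs will lack it.

Add one group before starting. Keep hypochlorite out of disc preparation, then take uninfected discs through each complete treatment and image them at the same depths and settings. At high magnification, count only bacterial signal inside tubules, excluding diffuse colour and rings around them. Those rules should find almost no killing in uninfected discs. If they fail, describe the fluorescence as confounded and use colony counts.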